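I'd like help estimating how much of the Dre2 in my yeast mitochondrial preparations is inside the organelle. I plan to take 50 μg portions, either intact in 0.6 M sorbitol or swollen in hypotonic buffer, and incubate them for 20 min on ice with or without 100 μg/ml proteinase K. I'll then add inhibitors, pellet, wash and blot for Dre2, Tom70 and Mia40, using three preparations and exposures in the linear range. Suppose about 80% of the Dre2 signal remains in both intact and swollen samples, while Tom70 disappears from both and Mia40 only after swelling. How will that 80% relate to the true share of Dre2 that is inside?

My blot would report Dre2 that escapes proteinase K and still pellets. That equals internal Dre2 only if exposed Dre2 is digested under these conditions. Tom70 shows that the protease works, and Mia40 shows that the outer membrane starts intact and opens on swelling, but neither tells me how digestible Dre2 is.

If the protected Dre2 were in the intermembrane space and sensitive to protease, it should vanish with Mia40 after swelling. Instead, opening that compartment changes nothing. That leaves either Dre2 behind the inner membrane or Dre2 that resists digestion wherever it sits.

Could it be in the matrix? That would fit the pattern, and I have no matrix marker or lysis control to test it. But Dre2 works mainly in cytosolic iron-sulfur protein assembly with Tah18 and lacks a typical matrix presequence. Its proposed mitochondrial location is the intermembrane space, so a large matrix pool would be surprising.

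What would I see if none were inside? Dre2 stuck to the outer surface, shielded by its fold, partners or aggregation, could survive 20 minutes on ice, pellet with the membranes and give 80% in both conditions. Since all it takes is slow cleavage of one protein, this could account for the entire signal, and I find it more plausible than matrix localization.

So I expect 80% to overestimate the internal share, possibly greatly, with the true value perhaps near zero. I would add proteinase K after Triton X-100 lysis, alongside a protease-sensitive matrix marker, and analyse the whole reaction by TCA precipitation so that solubilization cannot masquerade as digestion. If Dre2 survives while the marker disappears, this assay cannot locate it. If it is digested, membrane protection becomes credible, although I would confirm that with detergent-free sonication, because Triton could also loosen a resistant surface complex.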